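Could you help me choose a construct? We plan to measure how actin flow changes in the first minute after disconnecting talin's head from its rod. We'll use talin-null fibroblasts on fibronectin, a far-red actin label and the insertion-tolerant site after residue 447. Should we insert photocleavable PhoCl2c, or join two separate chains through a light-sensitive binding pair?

You might fear that the extra domain will cripple talin, but your site tolerates insertions. I'd think harder about the deadline. Whenever a measurement starts at a trigger, a link that is slow to part makes everything downstream look unresponsive. Here, talin that stayed connected would leave the flow unchanged, and you would underestimate its grip on actin.

Tension can't be trusted to pull PhoCl2c apart promptly. In talin, neither it nor PhoCl collapses cells even under prolonged 405 nm light at about 1,000 mW/cm², and nobody knows why.

Take the pair, specifically AsLOV2-Zdk2, which bears talin-scale loads for minutes in the dark. Coexpress head–mCherry–AsLOV2 and Zdk2–YPet–rod, using the slow-rebinding V416L variant for reliable disruption. Keep the 488 nm line off, since it activates the switch, and stimulate with repeated 458 nm pulses near 3 mW/cm². Interpret the flow once you see the rod moving inward while the head stays put.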